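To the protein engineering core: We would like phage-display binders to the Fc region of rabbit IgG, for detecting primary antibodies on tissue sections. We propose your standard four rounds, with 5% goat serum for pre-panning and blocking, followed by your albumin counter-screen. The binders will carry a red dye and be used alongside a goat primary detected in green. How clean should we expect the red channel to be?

Thank you for the details. Your scheme relies on a whole biological fluid to strip out unwanted binders, and that fluid includes a counterpart of your target. Such stripping can be incomplete, possibly because the counterpart is presented differently in a mixture than when purified. Clones that recognise both then go on being enriched.

Here the counterpart is goat IgG. A clone that binds it would pass our albumin screen, yet could put red signal on your goat primary, which you might read as colocalisation. We can't say that this will occur. Our suspicion comes from phage selections on lysozyme, where milk depletion can leave clones that bind milk's related α-lactalbumin equally well.

Please don't count on a clean channel until we have measured binding to purified goat IgG, which should be the first control. We would compare target and serum-only wells after each round, taking high background as a warning. We would then titrate each clone on rabbit and goat IgG in the same format, diluting twofold from 10 µM to about 0.08 µM, and further if responses stay saturated. A useful clone should give a Kd(goat)/Kd(rabbit) far above one. If none does, we suggest changing the blocker, counter-selecting with purified goat IgG and repeating the titrations.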